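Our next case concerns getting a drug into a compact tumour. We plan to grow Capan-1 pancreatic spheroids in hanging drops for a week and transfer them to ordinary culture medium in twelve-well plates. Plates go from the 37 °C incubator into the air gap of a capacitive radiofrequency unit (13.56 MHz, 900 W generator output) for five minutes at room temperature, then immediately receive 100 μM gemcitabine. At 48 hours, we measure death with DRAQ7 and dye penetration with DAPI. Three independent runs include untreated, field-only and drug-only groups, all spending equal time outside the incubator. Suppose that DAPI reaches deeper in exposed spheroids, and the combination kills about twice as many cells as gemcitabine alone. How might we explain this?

Suppose we credit the field with improving delivery and turn out to be wrong. What could our controls have missed? Mild heating could sensitize cells to gemcitabine without killing the field-only group. We would probably need about 41–43 °C for a meaningful period, though, and we have only five minutes in plates that are cooling towards room temperature. The 900 W is generator output, and little of it should be absorbed, because the air gap takes most of the voltage and conductive medium screens the field. Modest warming is plausible, but substantial heat injury is unlikely. A fibre-optic temperature reading would check this.

Could deeper DAPI simply mark more dead cells, which admit it readily? We can test that in the field-only group, where deeper staining without extra DRAQ7 would argue against killing as the cause.

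Our likeliest explanation is therefore that exposure makes these compact spheroids more permeable, perhaps by loosening cell contacts or altering membranes, so that gemcitabine reaches previously sheltered cells. Provided field-only death stays near baseline, the doubled killing supports enhanced drug action consistent with better penetration. DAPI remains a proxy, so we would measure gemcitabine uptake directly before attributing the whole gain to delivery.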